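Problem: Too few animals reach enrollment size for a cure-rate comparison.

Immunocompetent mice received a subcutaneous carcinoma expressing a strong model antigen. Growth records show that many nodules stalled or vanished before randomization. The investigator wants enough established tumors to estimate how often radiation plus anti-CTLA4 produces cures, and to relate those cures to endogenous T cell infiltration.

Solution: Early CD8 responses can reject even larger inocula. Inject 200 µg of depleting anti-CD8 intraperitoneally once, at inoculation, which can make take complete. Enroll at about three weeks, after confirming blood recovery. Expect plentiful intratumoral CD8 cells with exhaustion markers.

Do not estimate cure rates from depleted mice alone, because briefly blocking implantation immunity can prevent cures by this combination. A start three weeks after anti-CD8 remains untested. Include identically treated undepleted mice, and compare cures and CD103 on tumor-specific CD8 cells. Evidence is limited, so pilot against an isotype control.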